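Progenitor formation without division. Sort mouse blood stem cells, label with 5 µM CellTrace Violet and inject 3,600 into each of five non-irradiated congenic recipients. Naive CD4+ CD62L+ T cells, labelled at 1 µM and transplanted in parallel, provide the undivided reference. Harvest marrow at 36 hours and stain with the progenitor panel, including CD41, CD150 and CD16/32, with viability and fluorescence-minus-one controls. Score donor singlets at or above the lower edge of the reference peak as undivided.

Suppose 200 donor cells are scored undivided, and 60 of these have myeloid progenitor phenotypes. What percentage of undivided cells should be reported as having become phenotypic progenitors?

The arithmetic gives 60/200, or 30%, but it depends on the reference peak marking where undivided stem cells lie. Labelling scales roughly with dye concentration, so stem cells at 5 µM should start about five times brighter than T cells at 1 µM, and possibly more because they are larger. Each division halves the signal, giving roughly 5, 2.5 and 1.25 times the reference after zero, one and two divisions. All three pass the gate.

Slow cycling limits the damage, since many stem cells will not have divided by 36 hours. However, one or occasionally two divisions are possible, and the gate would miss both. Just 30 cells dividing once could supply all 60 progenitors, and differentiating cells may well be the likeliest to divide.

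No percentage of undivided cells should therefore be reported from this gate. The 30% describes essentially all recovered donor cells, with division history unresolved. The experiment needs both populations labelled at the same concentration under the same conditions, with the reference position checked against an aliquot of labelled stem cells kept from dividing. Existing data may be rescued if distinct donor peaks are visible and the brightest can be confirmed as undivided, in which case both counts should be recalculated within that peak.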